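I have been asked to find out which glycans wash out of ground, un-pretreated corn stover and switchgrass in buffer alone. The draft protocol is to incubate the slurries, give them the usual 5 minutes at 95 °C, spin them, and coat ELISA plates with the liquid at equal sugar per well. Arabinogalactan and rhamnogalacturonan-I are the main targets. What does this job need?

The heating has to go. In enzyme-free slurries of these raw grasses, even five minutes at 95 °C substantially lowers both soluble antibody signals. With every tube treated alike, I would take the weakened readings for the true profile and have nothing to tell me otherwise. My own suspicion is that the glycans are bound to proteins that come out of solution when hot. Anyway, I have no added enzyme to stop. I will clarify the slurries in the cold, freeze the liquid, and coat the plates from those unheated samples.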